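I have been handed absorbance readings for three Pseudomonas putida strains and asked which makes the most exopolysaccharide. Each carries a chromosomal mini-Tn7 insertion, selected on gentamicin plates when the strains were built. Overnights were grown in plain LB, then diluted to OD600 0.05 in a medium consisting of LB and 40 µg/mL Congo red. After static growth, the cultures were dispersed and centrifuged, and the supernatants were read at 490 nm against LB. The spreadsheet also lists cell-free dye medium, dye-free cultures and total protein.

The gentamicin was used only on the construction plates, so none reached these tubes. That matters because gentamicin can precipitate Congo red in liquid LB. When someone keeps it in the assay to maintain a plasmid, precipitated dye pellets with the cells and gets counted as bound. In that case I would repeat the experiment with selection in the overnights only.

Here the insertions are chromosomal and need no continuing selection. Even the overnights were antibiotic-free, which rules out carryover. I have no reason to change the medium or test plasmid retention, and I can analyze the readings as they stand.

For each culture I will calculate percent bound as 100 × [1 − (S − B)/C]. S is its supernatant absorbance, B is the reading from the same strain grown without dye, and C is the reading from cell-free dye medium. Subtracting B removes any contribution from secreted compounds. If the protein values show unequal growth, I will normalize to protein. Then I will compare replicates and report the strongest binder as the likely top producer.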